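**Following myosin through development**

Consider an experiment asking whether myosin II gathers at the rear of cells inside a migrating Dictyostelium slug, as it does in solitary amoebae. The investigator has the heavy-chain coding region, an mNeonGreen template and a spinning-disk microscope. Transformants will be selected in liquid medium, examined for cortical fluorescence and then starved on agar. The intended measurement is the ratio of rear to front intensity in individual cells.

The most consequential choice is the order of the fusion. Appending mNeonGreen to a protein leaves the fluorophore's C-terminus exposed. Such constructs can pass inspection in liquid culture and still lose most of their fluorescence by the time slugs form. Developmental degradation is a plausible but unproven explanation.

Myosin II heavy chain tolerates an N-terminal tag, so assemble mNeonGreen, a linker, the heavy chain and a stop codon, in that order. Where a fluorophore must be last or unfused, choose the yellow protein Achilles, which stays bright in slugs and suits GFP optics.

Treat this as a starting design, because experience differs among laboratories and the case for reversal rests on Lifeact alone. Prepare both mNeonGreen orientations and an Achilles fusion, holding vector, promoter and microscope settings constant. Image growing cells and the two ends of about ten undiluted slugs for each. After subtracting background, calculate:

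Retention = median slug intensity / median growing-cell intensity.

Reject designs that fall far short of Achilles, form aggregates or disagree with myosin antibody staining.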